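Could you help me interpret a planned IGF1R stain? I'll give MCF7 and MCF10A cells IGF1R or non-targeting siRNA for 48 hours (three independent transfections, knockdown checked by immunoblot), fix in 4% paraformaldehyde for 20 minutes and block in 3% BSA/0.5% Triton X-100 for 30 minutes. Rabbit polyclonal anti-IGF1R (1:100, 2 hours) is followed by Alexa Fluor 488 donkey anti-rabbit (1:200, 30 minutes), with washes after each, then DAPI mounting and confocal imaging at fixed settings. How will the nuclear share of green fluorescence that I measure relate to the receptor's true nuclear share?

A receptor molecule begins at the cell surface, in a vesicle or, less often, in the nucleus. Paraformaldehyde halts trafficking within minutes and crosslinks it to its neighbours. Triton then removes much of the surrounding lipid and opens the nucleus to antibody. Loss of membrane receptor at this point would inflate the nuclear share, but turning a true 10% into 20% would require losing over half of the non-nuclear pool. That is unlikely for a large protein after 20 minutes of fixation.

The immobilised receptor next meets the antibodies. The secondary could stick elsewhere, but BSA blocking, a 30-minute incubation at 1:200 and washing normally leave little such signal. Off-target binding by the polyclonal primary is more plausible. As a rough illustration, if background supplies a tenth of all fluorescence and 30% of it lies over nuclei, a true 10% reads as 12%. Background would have to supply half the signal to double the estimate. The siRNA arm would reveal a problem that large from either antibody, because background would persist while the immunoblot signal fell.

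The measured nuclear share should therefore approximate the true share, probably with a modest upward bias that is greater in MCF10A, where receptor is less abundant. This assumes unsaturated signal summed through the whole cell, since one confocal plane describes only that slice. Nuclear fluorescence that falls with knockdown can be attributed to IGF1R, and the nuclear decrease divided by the whole-cell decrease gives a background-corrected share, provided both pools are depleted similarly.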